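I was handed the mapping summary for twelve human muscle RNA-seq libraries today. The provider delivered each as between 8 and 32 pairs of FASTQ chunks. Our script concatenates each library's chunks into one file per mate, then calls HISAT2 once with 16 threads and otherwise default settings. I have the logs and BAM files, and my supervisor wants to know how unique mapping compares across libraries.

Counting aligner processes comes first, and I find one per library. Chunking matters when separate HISAT2 processes each learn their own splice sites, apparently missing alternative placements and so calling some multimapped reads unique. Here the files are joined before alignment, and the 16 threads share one set of learned junctions. These are ordinary unsplit runs, however many files arrived, so I have nothing to realign. I will take the uniquely aligned concordant pairs from each log, divide by total pairs, and compare the libraries as usual.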